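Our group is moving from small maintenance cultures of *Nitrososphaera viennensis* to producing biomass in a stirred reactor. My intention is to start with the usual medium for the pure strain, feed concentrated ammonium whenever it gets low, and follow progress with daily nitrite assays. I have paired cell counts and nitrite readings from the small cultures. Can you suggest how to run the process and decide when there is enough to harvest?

The most important change is to feed pyruvate along with the ammonium. Although the organism fixes its own carbon, pyruvate is continually lost in clearing the peroxide it generates. With ammonium alone, growth can end while the nitrite assays still look excellent, leaving a much smaller pellet than predicted.

1. Keep running totals of both compounds, including the starting medium, and maintain at least 0.5 mol pyruvate per mol ammonium. Check purity regularly, as bacteria benefit too.
2. Begin at pH 7.5 with 0.5% CO2 in the gas, because plain air can slow growth.
3. Establish the reactor's own yield early, as the change in cell density over the change in nitrite. Expect around 3 × 10⁷ cells per mL per mM.
4. Continue counting to the end, since the dosing rule is only approximate. If counts flatten while nitrite climbs, replenish pyruvate immediately and verify that they rise again.
5. Stop when measured density multiplied by volume and recovery fraction meets your target. After any shortage, rely on your latest count rather than a nitrite projection.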